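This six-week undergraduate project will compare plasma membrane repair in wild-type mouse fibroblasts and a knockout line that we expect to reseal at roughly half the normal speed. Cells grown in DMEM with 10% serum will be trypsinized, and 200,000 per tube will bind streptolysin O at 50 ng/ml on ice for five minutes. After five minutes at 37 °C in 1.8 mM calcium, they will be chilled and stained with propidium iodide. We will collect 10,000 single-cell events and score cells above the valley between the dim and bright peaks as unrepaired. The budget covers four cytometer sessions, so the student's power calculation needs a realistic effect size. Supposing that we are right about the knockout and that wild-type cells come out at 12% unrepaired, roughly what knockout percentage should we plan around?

If resealing were a single exponential running through the whole incubation, halving its rate would turn 12% unrepaired into the square root of 0.12, or about 35%. But that requires a wild-type half-time of roughly 100 seconds, and I have only an endpoint, which does not establish a rate. Calcium-dependent repair of streptolysin O damage typically takes tens of seconds at 37 °C. By five minutes, the remaining 12% are more plausibly cells that were overwhelmed by toxin or damaged during harvesting.

If I take an illustrative wild-type half-time of 15 to 30 seconds, the knockout's becomes 30 to 60 seconds. Five minutes then leaves about 0.1 to 3% of its repairable cells open, giving a total of roughly 12 to 15%. Laboratories have had mixed results, though, on whether a mild dose and five minutes of repair really hide a partial defect. Slow warming of the tubes would widen the gap somewhat, but probably not to anything like 35%.

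Could the stain remember that knockout cells stayed open longer? Propidium iodide goes in only after chilling, so a cell that sealed late should look as dim as one that sealed early. Could slower repair push more cells into irreversible damage? That is possible, through prolonged calcium entry and leakage, but it does not follow from halved speed alone, so I would not base the power calculation on it. Counting error is only about 0.3 percentage points with 10,000 events, so collecting more will not help much. Variation between sessions is likely to matter more and could easily match the whole difference.

I would plan around 14% for the knockout, a gap that four sessions are unlikely to resolve. I am fairly confident that it will fall well short of 35%, though less sure of the exact figure. I would spend the first session on a time course, chilling tubes at 0, 30, 60, 120 and 300 seconds, and power the remaining comparison at a time when wild-type cells are still resealing.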